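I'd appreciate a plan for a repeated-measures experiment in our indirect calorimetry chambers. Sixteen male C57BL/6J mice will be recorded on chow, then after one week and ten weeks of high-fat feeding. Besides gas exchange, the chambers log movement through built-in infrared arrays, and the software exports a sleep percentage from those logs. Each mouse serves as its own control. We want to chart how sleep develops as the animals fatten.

Add EEG/EMG at all three visits, preferably by telemetry, and make it your sleep outcome. Using each mouse as its own control cancels only errors that stay constant, and this one can change as the mouse fattens.

By week ten, the software could miss an increase of an hour or two per day. Adjusting its inactivity setting is no remedy, as 20, 30, 40 and 50 seconds all fail to reproduce EEG findings in obesity. At week one, sleep may already have risen while the animals remain quite active.

Keep the infrared output as locomotor activity, summarized per mouse by light phase and in two-hour blocks. Model activity and EEG wake time separately against current weight and percentage weight change, allowing for repeated measurements. Check that the implants and chambers permit normal weight gain.

There is no established correction for the exported percentage. To assess it, subtract simultaneous EEG sleep from software sleep for each mouse, visit and phase. The change in mean bias from baseline is the error in your time course, and it must be small compared with the change you expect.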